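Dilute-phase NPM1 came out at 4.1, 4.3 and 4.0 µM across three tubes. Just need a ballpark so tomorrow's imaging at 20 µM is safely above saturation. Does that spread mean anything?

No, that spread is ordinary pipetting and measurement scatter. Your tubes average about 4.1 µM with a standard deviation of 0.15 µM, or roughly 4%, which is good agreement. At 20 µM you are about five times above saturation, so go ahead.

Keep the buffer, salt, temperature and any crowder or binding partner the same as in those tubes, since they set the saturation concentration. The easy one to miss is extra salt carried in with a larger volume of protein stock. If you use RNA or a peptide partner, keep its ratio to NPM1 similar too, because a large excess of either component can suppress droplets.

Tomorrow, give the droplets 10 to 15 minutes to settle in a sealed, passivated chamber and focus just above the coverslip.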